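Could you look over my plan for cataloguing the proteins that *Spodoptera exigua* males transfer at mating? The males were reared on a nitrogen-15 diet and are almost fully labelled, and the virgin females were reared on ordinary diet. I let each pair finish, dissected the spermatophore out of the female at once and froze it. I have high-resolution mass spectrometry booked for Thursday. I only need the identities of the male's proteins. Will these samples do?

Your males carry nitrogen-15 and your females do not, so each peptide's mass tells you which sex made it. Run the dissected spermatophores as planned.

Dissection causes trouble when female proteins cling to the spermatophore and cannot be told from his. With unlabelled *S. exigua*, that is a reason to part the pair after five minutes and let the male finish it externally. In your samples, her proteins will be light, and any made by both sexes will appear in both forms, so you have no need to collect again.

1. Extract the frozen samples cold, with protease inhibitors.
2. Run some male tissue to establish the exact enrichment, and a virgin female tract to check for false heavy assignments.
3. Search for both light and heavy peptides, allowing semi-tryptic ends because seminal proteins can be cleaved.
4. Call a protein male-derived when confidently identified heavy peptides support it, whether or not light ones are also present.

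Since you froze the samples straight after mating, the females had little opportunity to recycle his label into their own proteins.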